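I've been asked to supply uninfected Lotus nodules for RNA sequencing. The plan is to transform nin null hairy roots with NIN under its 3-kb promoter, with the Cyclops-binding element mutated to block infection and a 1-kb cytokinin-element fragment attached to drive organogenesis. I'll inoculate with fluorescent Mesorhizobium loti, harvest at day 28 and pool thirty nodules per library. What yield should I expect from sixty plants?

I'm counting on an abbreviated enhancer to keep one process running after I disable a site elsewhere. But a fragment that gets by beside an intact promoter needn't get by beside a damaged one. With so little margin, the mutation can take out processes that it would otherwise leave standing. Perhaps the missing neighbouring DNA offers more binding sites, or spaces things better. That isn't known.

In my case the process at risk is the one that makes my samples. On the 1-kb fragment, this mutation eliminates nodules along with root hair infection threads. I should expect nothing to harvest, however many plants I grow, and I could easily blame that on the element being essential for organogenesis.

It isn't essential when the enhancer is longer, so I'll reclone before sowing. I need about 5 kb: the 472-bp core, some 2.4 kb upstream and some 2.2 kb downstream. That retains nodule formation with the element mutated. I'll run a small batch to estimate the yield, select nodules without bacterial fluorescence, and section a few to confirm that they're empty before pooling the rest.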